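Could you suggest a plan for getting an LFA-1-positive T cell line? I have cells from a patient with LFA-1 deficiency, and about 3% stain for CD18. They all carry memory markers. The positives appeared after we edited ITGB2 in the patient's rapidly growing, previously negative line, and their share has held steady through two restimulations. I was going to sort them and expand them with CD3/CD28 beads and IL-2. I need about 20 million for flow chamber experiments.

Go ahead with sorting and expansion. A small positive population is a poor source of a line when it consists of natural memory revertants from the patient's blood, because those cells may not divide even after purification. Yours were made by editing cells that were already growing. Holding their share in an expanding culture shows that they are keeping pace.

1. Freeze a backup of the mixed line.
2. Sort live CD18-positive cells. Twenty million input cells contain about 600,000 positives, so allow for recovering roughly 300,000.
3. Check purity, then stimulate with your usual beads and IL-2 at your normal cell density. From that recovery you need about 70-fold expansion, or a little over six doublings. Restimulate if necessary.
4. Grow the unedited parental line on the same schedule as your deficient control.
5. Confirm the intended edit by sequencing, and check surface CD18 and CD11a at harvest.
6. Remove the beads and rest both lines equally before comparing their adhesion to ICAM-1 in the chamber.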